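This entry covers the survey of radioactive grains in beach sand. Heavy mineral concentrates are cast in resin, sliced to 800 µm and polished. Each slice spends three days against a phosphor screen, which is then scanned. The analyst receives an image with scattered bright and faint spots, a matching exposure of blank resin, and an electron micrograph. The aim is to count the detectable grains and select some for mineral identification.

The usual approach is to count spots above background, which can overcount when the image comes from a high-voltage gas detector. There, dust and the surface air pockets of sections thicker than about 100 µm can create false spots, probably by electrical discharge, so each spot needs checking against time. These slices are thick, but they were exposed to a phosphor screen. That mechanism is absent, so count them in the ordinary way.

1. Measure the background on the blank resin and on empty parts of the screen. This shows how much the image varies without any grains.
2. Choose a detection criterion clearly above that variation and apply it consistently, so that slices can be compared. Check the local background too, because radioactive neighbours can obscure a weak grain.
3. Mark and count every distinct spot that meets the criterion. Include faint ones, since small or weakly active grains give less signal. Flag overlapping spots, which may represent several grains.
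4. Align the scan with the electron micrograph, using the slice's outline. Check for mirror reversal, because a flipped image assigns activity to the wrong grains.
5. Select both bright and faint spots for elemental mapping, so that the identifications cover more than the most active mineral. Keep unmatched spots in the record, because autoradiography can detect sources that elemental mapping misses.
6. Report the count with the area, thickness, exposure time and detection criterion, so that another analyst can repeat it. Describe it as a count of detectable grains, since weak or deeply buried ones can go unseen.

The existing exposure is suitable for this work, and the slices can stay at their present thickness.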